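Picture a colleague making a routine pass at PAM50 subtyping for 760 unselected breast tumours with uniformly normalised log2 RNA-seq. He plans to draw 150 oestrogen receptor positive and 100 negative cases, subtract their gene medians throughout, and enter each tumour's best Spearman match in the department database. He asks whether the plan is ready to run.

It needs a second pass. Even with 250 receptor-matched tumours, another draw shifts the medians enough to flip near-tied cases, altering roughly 5% of labels.

He should use his initial labels to compute subtype means for each gene over all 760 uncentred profiles, then average those means equally, leaving out Normal-like if rare. Subtracting this new reference from the original log2 values and classifying again leaves only about 1–2% disagreement between runs. The database should receive the second labels, with the reference stored for identically processed additions.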